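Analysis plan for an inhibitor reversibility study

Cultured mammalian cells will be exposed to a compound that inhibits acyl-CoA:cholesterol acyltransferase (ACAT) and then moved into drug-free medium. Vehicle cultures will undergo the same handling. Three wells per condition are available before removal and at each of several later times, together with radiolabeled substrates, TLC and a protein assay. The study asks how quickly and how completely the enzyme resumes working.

Primary measurement. Recovery will be judged from solubilized enzyme given surplus cholesterol. Inhibition quickly enriches the enzyme's surroundings in cholesterol, making oleate labeling of live cells rebound past vehicle. Adjusting for protein or whole-cell cholesterol leaves that bias intact, so any live-cell results will be reported only as flux.

Procedure. Cells will be lysed in buffer containing 2.5% CHAPS and 1 M KCl. Each 10 µL portion will rest on ice for five minutes in 100 µL of mixed micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol). It will then react with about 10 nmol albumin-complexed radiolabeled oleoyl-CoA at 37°C for exactly ten minutes, followed by extraction and TLC.

Calculation. Net cholesteryl ester dpm will be divided by the product of dpm per pmol, reaction minutes and mg protein assayed. Vehicle at each time defines 100%.

Acceptance criteria. Product must rise linearly with time and protein. Samples taken before removal must show dose-dependent inhibition, which is retained with K-604 but cannot be assumed for other compounds. Values clearly above 100% will prompt checks of cholesterol saturation and enzyme abundance. Sampling will be extended if activity stays low, since tight-binding, hydrophobic compounds can persist for many hours.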